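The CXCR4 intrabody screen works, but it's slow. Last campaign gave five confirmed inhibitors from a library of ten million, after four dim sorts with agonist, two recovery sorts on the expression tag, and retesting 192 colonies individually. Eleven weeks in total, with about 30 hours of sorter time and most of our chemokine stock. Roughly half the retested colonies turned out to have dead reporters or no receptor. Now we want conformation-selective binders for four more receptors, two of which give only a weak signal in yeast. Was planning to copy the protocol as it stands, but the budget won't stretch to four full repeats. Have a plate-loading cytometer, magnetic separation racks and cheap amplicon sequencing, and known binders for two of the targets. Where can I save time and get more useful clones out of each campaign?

I'd enrich for binding first and save the functional screen for a small pool. Dim sorting rewards anything that breaks the reporter, and recovery on the nanobody tag doesn't remove those cells. It can also discard good binders, since an active-state stabilizer can raise agonist-driven output, probably by helping more receptor reach the surface. That's hard to predict, but plausible if your weak receptors traffic poorly.

1. Pilot with the two known binders, if they bind the intracellular face and work as intrabodies. Compare them with an irrelevant nanobody at zero and maximal agonist to choose dim or bright sorting for each receptor. Spike them in at 1 in 1,000 and measure recovery after one sort to set your gates. Without a benchmark, keep both tails separately.
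2. Where you can purify receptor, do two magnetic yeast display rounds, depleting on beads and the unwanted state, then one or two sorts on the desired state. Move that pool into the intrabody vector. Otherwise, start directly in the reporter strain.
3. Reclone the inserts into fresh reporter cells after the first or second functional sort. This sheds host mutations and is probably your cheapest big gain. Integrate the receptor, and gate on receptor and nanobody expression during each sort to replace the recovery sorts.
4. Aim for two or three functional sorts, sequencing each pool along with the opposite tail. Counter-sort bright pools without agonist, keeping cells at baseline to remove constitutive activators. Favor families enriched for one receptor only, since those shared across targets probably hit the common pathway.
5. Retest one or two members of 24 to 48 families in fresh cells on the plate cytometer, with and without agonist, and against an unrelated receptor. Stimulate in small volumes near EC80 to save ligand, but use maximal agonist for enhancers.
6. Give the two weak receptors a week or two of tuning, trying G alpha chimeras, promoters, signal peptides, medium pH and SST2 deletion. If the populations still overlap heavily, use display and validate in mammalian cells.

Neither inhibition nor enhancement alone establishes conformational selectivity, and binders to either state can block signaling. Confirm hits by comparing binding with agonist and inverse agonist, or by agonist-dependent recruitment in cells.

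Run the two strong receptors in parallel first. Sequencing your saved CXCR4 pools now would show how early the five winners emerged, and so how many sorts you can drop.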